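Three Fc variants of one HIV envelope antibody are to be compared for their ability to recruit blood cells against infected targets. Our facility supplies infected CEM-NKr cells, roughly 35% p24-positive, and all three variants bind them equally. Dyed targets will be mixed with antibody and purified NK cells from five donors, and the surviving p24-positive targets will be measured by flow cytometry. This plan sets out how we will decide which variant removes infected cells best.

We will retain CEM-NKr and analyze the experiment as an ordinary cytotoxicity assay. The line is a doubtful choice when monocytes must engulf it whole, probably because of its size, and primary CD4+ T cells are then preferred. Our effectors are NK cells, which kill through contact, so that restriction does not apply.

1. Titrate each variant at a fixed effector-to-target ratio and incubation time, with irrelevant-antibody, no-antibody and uninfected-target controls.
2. Gate live, dyed targets, and set the p24 threshold on uninfected cells.
3. Calculate percent elimination as 100 × (A − B)/A. Here A is the p24-positive percentage with NK cells but no antibody, and B is that percentage with NK cells and antibody.
4. Subtract the elimination seen with irrelevant antibody, and compare areas under the dose curves, paired by donor.

Provided a known active antibody works on the same plate, a flat curve will be read as no detectable killing. Reports on engulfment of this line disagree, so any later monocyte uptake study should check it against primary targets.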